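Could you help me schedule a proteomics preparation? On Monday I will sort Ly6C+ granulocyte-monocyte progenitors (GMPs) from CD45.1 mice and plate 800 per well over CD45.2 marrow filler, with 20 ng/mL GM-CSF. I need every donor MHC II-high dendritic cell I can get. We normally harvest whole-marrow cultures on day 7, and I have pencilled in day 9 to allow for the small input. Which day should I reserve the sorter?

Reserve it for about day 18, and prepare enough medium for 21 days. Your choice of progenitor matters most here. The familiar one-week peak belongs to monocyte-dendritic cell progenitors, whereas Ly6C+ GMPs give their largest crop after two weeks have passed. Two additional days cannot cover that gap. Renew half the GM-CSF medium twice weekly, and expect the late dendritic cells to be largely CD32b-positive. Day 18 is an estimate drawn from a single laboratory, so first count donor dendritic cells in pilot wells on days 7, 14, 17 and 21 if you can.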